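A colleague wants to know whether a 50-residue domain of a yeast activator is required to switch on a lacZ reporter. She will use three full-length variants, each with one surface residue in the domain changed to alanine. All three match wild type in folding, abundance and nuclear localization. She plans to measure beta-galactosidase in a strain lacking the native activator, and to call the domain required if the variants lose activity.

The thing to check in a proposal like this is whether a loss of activity could belong to some other part of the protein. That danger arises when the evidence is a large internal deletion. Taking out about 50 residues can silence an intact adjacent segment, although the protein is still made and still performs another task. One activity of adenoviral E1A is known to behave this way, in reporter assays in one cell line. A claim resting on such a mutant needs small deletions across the region and its flanks, fragments lacking the region, and replacements that restore the length.

Her variants, however, are full length. Each differs at a single surface position, and each folds, accumulates and reaches the nucleus normally. No residues are removed and no linker is shortened, so the misleading loss from a large deletion does not apply. The extra mapping constructs are unnecessary for her question.

She should carry out the ordinary assay.

1. Transform the reporter strain with each variant, wild type and empty vector, all in the same plasmid backbone. The last two define full activity and background.

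2. Grow several independent transformants of each in the same medium to mid-log phase, so that an odd colony or a difference in growth stage cannot decide the result.

3. Measure beta-galactosidase while the reaction is linear, and normalize to reaction time, culture volume and cell density.

4. Subtract the empty-vector value and express each variant as a fraction of wild type, corrected in the same way. Show the spread among transformants.

5. Report all three variants. One that stays active shows only that this particular change is tolerated.

I recommend approving the plan as written. If the substitutions abolish activation, she should state that the domain is required for activating this reporter.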